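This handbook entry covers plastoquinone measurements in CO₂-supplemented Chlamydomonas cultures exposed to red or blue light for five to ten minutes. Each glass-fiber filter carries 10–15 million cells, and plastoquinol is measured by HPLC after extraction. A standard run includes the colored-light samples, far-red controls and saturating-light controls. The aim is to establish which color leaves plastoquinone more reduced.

1. Give both colors equal exposure times, because longer illumination probably draws on stored plastoquinone.
2. Prepare the oxidized reference with ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹, and the reduced reference with 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. Check them with 20 µM DCMU and 5 µM DBMIB, respectively, to confirm that they span the rapidly accessible pool.
3. Grind filters in dry-ice-cold ethyl acetate under the treatment light to preserve the redox state.
4. Reduce one aliquot with 5 mM NaBH₄ to measure the total. Calculate F = untreated plastoquinol signal/treated signal.
5. **Report F first, with both references and the light conditions.** Simple 0–100% scaling misleads because the reduced reference is no upper limit, even with DBMIB agreement. Expect it to reduce roughly half the total, whereas minutes of moderate light can reach two-thirds.
6. Add the index 100 × (F − F_ox)/(F_red − F_ox), propagating reference uncertainty. Never cap it at 100%, since that can erase differences between colors.
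7. Follow overshoots with a time course and total plastoquinone per cell, because storage exchange remains an inference.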